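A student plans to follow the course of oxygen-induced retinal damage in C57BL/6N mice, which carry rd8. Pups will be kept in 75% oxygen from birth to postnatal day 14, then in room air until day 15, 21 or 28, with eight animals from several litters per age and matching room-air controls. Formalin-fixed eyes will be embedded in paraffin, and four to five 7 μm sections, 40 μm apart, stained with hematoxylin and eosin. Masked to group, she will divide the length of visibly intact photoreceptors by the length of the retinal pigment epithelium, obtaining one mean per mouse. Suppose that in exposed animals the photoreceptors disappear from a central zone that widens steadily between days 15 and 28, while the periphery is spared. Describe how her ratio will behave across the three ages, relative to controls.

The ratio estimates the fraction of the sectioned retinal arc that still carries photoreceptors. Loss of a central zone shortens the numerator, while the pigment epithelium provides a reference length that largely corrects for eye size. Normal growth would hide progression only if the lesion widened no faster than the eye, and growth between days 15 and 28 is modest, roughly 10–20% in length.

One concern is that the end of the intact layer is a matter of judgment, since photoreceptors may thin gradually at the lesion margin. Two scorers could therefore report different percentages. However, a disagreement of 100 μm at each margin, on an arc of roughly 4 mm, shifts the ratio by only about 0.05. With one masked scorer, that offset should be similar across ages. It would have to change with age, by as much as the lesion expands, to erase the trend, which is unlikely when photoreceptors disappear outright.

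The rd8 mutation can also produce folds and rosettes in room-air animals. These lesions are focal and should remove little length at such young ages, and the matching controls capture that background. Finally, the sections span only about 120–160 μm, so a badly off-center series could miss a small lesion. Ordinary sectioning through or beside the optic nerve head will cross the central zone.

The ratio should therefore fall progressively in exposed mice, being highest at day 15, lower at day 21 and lowest at day 28, while controls remain close to 1. At day 15 it will be below control values to the extent that loss has already begun, and the gap will then widen. It will stay above zero because the periphery is spared. The exact percentages may vary somewhat with the scorer, but the decline will reflect the spreading loss.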